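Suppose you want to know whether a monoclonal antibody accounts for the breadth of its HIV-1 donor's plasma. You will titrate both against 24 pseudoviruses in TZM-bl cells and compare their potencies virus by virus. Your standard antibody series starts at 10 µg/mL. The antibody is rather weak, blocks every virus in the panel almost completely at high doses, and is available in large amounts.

**1. When does IC50 coverage wrongly count against a candidate antibody?**

It does so when inhibition levels off below 50% on many of the viruses that the plasma neutralizes. No dose then yields an IC50, and real activity is recorded as resistance. Such panels are scored at the concentration giving 20% inhibition.

**2. Could that happen with this antibody?**

No. It approaches complete inhibition on every virus, so each curve must pass through 50%. An IC50 missing from the standard series means only that the series did not go high enough. Raising the top dose recovers the value, whereas lowering the cutoff would needlessly move the measurement nearer to background.

**3. How should you make the comparison?**

Extend the concentration range until each IC50 is bracketed by measured points. Count plasma as positive where its ID50, the dilution giving 50% inhibition, is beyond 1:100. Compare the viruses neutralized, then calculate Spearman's correlation between IC50 and reciprocal ID50, which will be strongly negative if the antibody tracks plasma. Judge this candidate on its IC50 values.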